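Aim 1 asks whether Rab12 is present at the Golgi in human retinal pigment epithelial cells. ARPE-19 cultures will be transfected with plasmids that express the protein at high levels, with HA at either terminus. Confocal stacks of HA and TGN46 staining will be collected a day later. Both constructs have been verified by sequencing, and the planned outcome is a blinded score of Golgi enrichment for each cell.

Each image sums membrane-bound and cytosolic Rab12. Direct fixation retains both, so the cytosolic pool can conceal Golgi enrichment with either construct. We will therefore score cells that were permeabilized while unfixed, using 40 µg/mL digitonin in acetate buffer on ice for 5 minutes, and washed free of cytosol before fixation. Scores will describe only protein that resists extraction. Because experience elsewhere is mixed, scoring will begin only after we confirm, against directly fixed cultures, that cytoplasmic GFP washes out and TGN46 morphology is preserved.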